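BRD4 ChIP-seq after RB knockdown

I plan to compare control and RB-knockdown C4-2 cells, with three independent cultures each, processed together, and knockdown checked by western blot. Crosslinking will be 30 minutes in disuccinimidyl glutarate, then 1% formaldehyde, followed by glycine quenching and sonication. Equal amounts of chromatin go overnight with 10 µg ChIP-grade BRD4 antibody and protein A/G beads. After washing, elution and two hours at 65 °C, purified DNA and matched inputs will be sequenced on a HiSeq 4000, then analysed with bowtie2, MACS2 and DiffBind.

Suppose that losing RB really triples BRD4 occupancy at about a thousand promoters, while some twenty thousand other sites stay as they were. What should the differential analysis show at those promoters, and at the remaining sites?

Standard ChIP works best on proteins that contact DNA closely, such as histones and transcription factors. BRD4 binds acetylated chromatin dynamically, but the glutarate step helps capture it. The differential statistics come from RNA-seq, and their normalisation assumes that most signal is unchanged. A global BRD4 shift would violate that assumption, but here about 95% of sites are stable.

The gained promoters will still take a larger share of reads. With similar starting peak strengths, total peak signal rises by 23/21, or roughly 10%. Scaling to reads in peaks would then give about 2.7-fold at those promoters and 0.91-fold elsewhere. Unusually strong promoters would enlarge this bias, while median-based or background normalisation would reduce it.

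Uneven immunoprecipitation could also distort the comparison, but hiding the gain would require a roughly threefold enrichment deficit tracking the knockdown. That is unlikely in samples processed together, and it would be evident across the stable peaks.

The analysis should therefore show significant gains at most of the thousand promoters, close to threefold (log2 fold change roughly 1.4 to 1.6), with weak peaks compressed by background or missed. The remaining sites should centre near zero, perhaps slightly below, with few significant calls.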